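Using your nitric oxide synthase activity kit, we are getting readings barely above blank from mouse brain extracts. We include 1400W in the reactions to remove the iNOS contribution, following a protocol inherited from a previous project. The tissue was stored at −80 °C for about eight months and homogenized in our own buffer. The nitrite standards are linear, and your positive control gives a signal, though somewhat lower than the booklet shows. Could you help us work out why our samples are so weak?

The likeliest cause is the 1400W, which at micromolar concentrations also inhibits nNOS, the main brain isoform. Healthy brain has very little iNOS, so please omit it. If you need the iNOS contribution, measure the activity remaining with calcium chelated by excess EGTA.

Next, your buffer may be unsuitable. Homogenize cold in our kit buffer with protease inhibitors, keep extracts concentrated, and assay immediately. The weakish positive control also suggests tired cofactors, so prepare fresh NADPH and tetrahydrobiopterin. Storage is less likely unless the tissue thawed.

To separate these, run your extract with and without 1400W, alongside fresh cerebellum and the positive control spiked into your buffer. Include 1 mM L-NAME blanks. If fresh tissue remains weak, radiolabelled arginine-to-citrulline conversion is more sensitive.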